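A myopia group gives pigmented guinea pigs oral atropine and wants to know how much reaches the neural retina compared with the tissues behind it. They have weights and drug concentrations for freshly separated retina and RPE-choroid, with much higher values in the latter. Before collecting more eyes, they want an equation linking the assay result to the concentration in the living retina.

Each sample mixes retina at concentration C with a mass fraction f of adhering pigmented tissue at concentration RC. The assay therefore reads (1 − f)C + fRC = C[1 + f(R − 1)]. With R = 200, f = 0.01 triples the result.

Melanin binding sets R, so reduce f. Sample fluids in situ, firm the enucleated eye in 10% neutral buffered formalin for 90 minutes at room temperature, then detach the retina.

These are rat conditions, so verify separation microscopically and overall recovery against fresh fellow eyes, pooling the posterior layers in both.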